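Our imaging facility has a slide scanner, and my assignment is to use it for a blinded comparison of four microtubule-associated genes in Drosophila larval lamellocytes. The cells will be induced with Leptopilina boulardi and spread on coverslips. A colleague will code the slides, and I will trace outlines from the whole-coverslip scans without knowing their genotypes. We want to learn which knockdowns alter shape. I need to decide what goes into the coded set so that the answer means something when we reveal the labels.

I will drive the RNAi with Tep4-Gal4 and hide frl knockdown slides in every coded batch as my positive control. Tep4-Gal4 is easy to dismiss as a progenitor driver, but it is active in lamellocytes too and largely removes Frl and WAVE when used against them.

The control matters most. WAVE or Arp2/3 would be the familiar choice, since knocking them down deforms plasmatocytes. Lamellocytes, however, keep their normal appearance even with WAVE depleted. On decoding, I would find my positive control sitting with the negatives and wrongly distrust my tracing. Knockdown of frl, Rac2 or Cdc42 makes lamellocytes stellate, and a scanner will record that outline just as a microscope does.

My working order is as follows.

1. I cross Tep4-Gal4 (BDSC 76750) at 25°C to two RNAi lines per gene, frl RNAi (VDRC 34412) and luciferase RNAi (BDSC 31603).
2. At 48 hours, I remove the parents and add 5–8 female and 3–5 male L. boulardi G486 for two days.
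3. I select wandering third instars with melanized injection sites and bleed them into Schneider's medium with 10% FBS.
4. I let the cells spread for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A.
5. I fix for 15 minutes in 4% paraformaldehyde, rinse briefly in PBS with 0.1% Triton X-100, and wash three times in PBS.
6. I apply anti-Atilla (1:100) for two hours, followed by secondary antibody (1:1000) and phalloidin (1:100) for one hour. Where an antibody exists, I also stain for the target.
7. After coding and scanning, I trace Atilla-positive cells and compute circularity as 4π × area/perimeter².

When the labels are revealed, I expect frl to score below luciferase. I will prepare three biological replicates, each with ten Tep4-Gal4 genotypes: the eight candidate lines and those two controls.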